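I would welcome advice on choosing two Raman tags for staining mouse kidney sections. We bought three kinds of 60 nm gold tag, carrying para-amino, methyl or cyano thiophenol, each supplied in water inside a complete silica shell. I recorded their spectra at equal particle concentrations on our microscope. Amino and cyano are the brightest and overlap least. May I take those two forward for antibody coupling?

These spectra come from reporter molecules held against the gold beneath the silica. Electron donors such as amino cause aggregation when thiols displace citrate from unprotected, charge-stabilized gold, which is why reporters for that job are shortlisted by positive Hammett σp. Your tags are already encapsulated, so their outer surface governs dispersion and there is no citrate displacement step to survive. Choose by brightness and separation, as you have done. Couple the amino and cyano tags using the supplier's protocol, and include the usual single-tag sections as unmixing references.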